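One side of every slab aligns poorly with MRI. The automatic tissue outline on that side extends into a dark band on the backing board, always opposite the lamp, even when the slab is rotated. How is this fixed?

The dark band is the slab's shadow, which the automatic outline is counting as tissue. Registration then pulls that false edge onto the MRI brain surface, distorting that side.

For existing photographs, correct the masks. Segment by color instead of brightness, since a shadow darkens the board while changing its hue relatively little. Try hue in HSV for a colored board, or the a and b channels in Lab for a neutral one. If the colors overlap, train a pixel classifier such as ilastik on a few images, labeling shadow as background, or trim the outlines by hand. Avoid eroding the whole mask, which removes real cortex on the good side.

Check that each outline follows the edge of the cut face, excluding any visible side wall of the slab. Then rerun registration from scratch, because the old transforms contain the error. Trying one hand-corrected slab first will confirm the fix in minutes.

For future photographs, use two matched, diffused lamps on opposite sides at about 45 degrees, with the camera directly overhead. A matte black background hides shadows, while matte blue or green makes color separation easy. If you have only one lamp, a white card opposite it fills in much of the shadow. Blot the slabs first to reduce glare.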